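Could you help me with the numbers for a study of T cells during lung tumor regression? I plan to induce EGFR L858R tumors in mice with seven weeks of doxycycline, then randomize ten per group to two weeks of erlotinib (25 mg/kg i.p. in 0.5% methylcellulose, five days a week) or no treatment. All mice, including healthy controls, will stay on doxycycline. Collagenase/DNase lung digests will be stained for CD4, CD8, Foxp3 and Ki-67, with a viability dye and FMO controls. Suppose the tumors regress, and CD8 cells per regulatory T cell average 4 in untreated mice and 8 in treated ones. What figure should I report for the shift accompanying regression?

Flow cytometry counts CD8 cells and CD4+Foxp3+ regulatory cells in the same digest, so their ratio is independent of lung size and overall cell yield. That is useful when one group's tumors are shrinking. Keeping every mouse on doxycycline also maintains oncogene expression, so the regression can be attributed to treatment.

Erlotinib reaches T cells as well as tumor cells, and you might wonder whether it shifts their balance directly. That would matter if you were claiming that tumor shrinkage itself causes the shift. You are asking how much the ratio changes in treated, regressing lungs, however, and that figure is the same whichever route produces it.

Report a twofold increase in the CD8 to regulatory T cell ratio, from 4 to 8, accompanying erlotinib-induced regression. This is equivalent to a 100% increase, or a log2 fold change of 1.

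Calculate the ratio for each mouse, show all ten values per group, and give a 95% confidence interval for the fold change. Ratios tend to be skewed, so testing their logarithms is sensible. That analysis compares geometric means, which may give a slightly different figure, so state which average you use. Present the CD8 and regulatory cell frequencies alongside the ratio so that readers can see which population moved, and use Ki-67 to show whether proliferation changed with it.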